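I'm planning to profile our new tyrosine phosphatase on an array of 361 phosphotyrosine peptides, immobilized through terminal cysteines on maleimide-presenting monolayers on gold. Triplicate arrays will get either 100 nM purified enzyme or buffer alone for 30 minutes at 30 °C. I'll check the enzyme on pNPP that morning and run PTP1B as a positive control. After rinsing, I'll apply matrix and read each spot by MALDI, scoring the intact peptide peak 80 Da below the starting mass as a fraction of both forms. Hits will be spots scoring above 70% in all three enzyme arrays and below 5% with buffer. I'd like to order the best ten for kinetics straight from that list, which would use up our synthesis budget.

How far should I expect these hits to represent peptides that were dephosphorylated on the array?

A loss of 80 Da is what phosphate hydrolysis should give, but phosphopeptides can also lose that mass in the spectrometer, and a synthesis can contain unphosphorylated material. Both should show up on your buffer arrays, since those carry the same sequences on the same surface. Requiring less than 5% there and more than 70% in all three enzyme arrays makes either explanation very unlikely.

That leaves things introduced with the enzyme. A contaminating protease would generally produce other mass shifts, so scoring the intact peptide protects you. Residual protein could suppress the signal, but after rinsing it is hard to see it favoring one form enough to turn 5% into 70%. A contaminating phosphatase is possible in principle, though nothing you describe points to one in your purified preparation. Leftover maleimides might capture the catalytic cysteine, but that would cost you hits without creating false ones.

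The score does treat the two forms as equally detectable, and the dephosphorylated form may ionize better. If it responded three times as strongly, a score of 70% would mean about 44% conversion. That would change the number you quote, but it would still be substantial dephosphorylation. Since the bias can vary with sequence, I wouldn't read much into small differences between hits.

Similarly, good substrates may all approach completion after 30 minutes with 100 nM enzyme, and tethering affects how the enzyme reaches them. I would therefore expect your top ten to change order in solution, and they may not be the ten fastest of all 361. Measuring those differences is what the kinetics are for. The purchase depends on their being real substrates, which your design tests well.

I would be highly confident that the hits were dephosphorylated on the array, and reasonably confident that most will be useful substrates in solution. Run the screen as planned and order the best ten from that list.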